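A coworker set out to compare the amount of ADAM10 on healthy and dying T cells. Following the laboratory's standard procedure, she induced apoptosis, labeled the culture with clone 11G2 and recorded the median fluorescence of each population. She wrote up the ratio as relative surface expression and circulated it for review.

Such fluorescence arises only where an antibody can reach its target. Dying cells move phosphatidylserine outward, which is thought to press the 11G2 site toward the membrane. Labeling can thus practically disappear while the enzyme sheds more substrate, and her ratio describes accessibility alone.

She should stain in parallel for a different extracellular epitope, validating that reagent by surface biotinylation and on knockout cells. For each antibody, she should divide apoptotic by live signal after background subtraction, using intact cells. Matching declines support protein loss, whereas a much steeper 11G2 decline supports concealment.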